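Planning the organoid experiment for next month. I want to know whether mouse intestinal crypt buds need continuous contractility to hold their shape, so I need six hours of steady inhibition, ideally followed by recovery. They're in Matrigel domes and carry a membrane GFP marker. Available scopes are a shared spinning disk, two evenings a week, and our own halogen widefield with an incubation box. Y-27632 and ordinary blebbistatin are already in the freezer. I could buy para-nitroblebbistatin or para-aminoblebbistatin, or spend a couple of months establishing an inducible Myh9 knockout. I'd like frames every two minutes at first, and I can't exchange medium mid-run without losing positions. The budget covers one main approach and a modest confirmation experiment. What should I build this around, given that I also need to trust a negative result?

Build it around para-aminoblebbistatin on your own widefield, using brightfield every two minutes. It is more photostable and soluble than ordinary blebbistatin, while a knockout is slow and irreversible. Minutes of intense white light may still inactivate it, so keep the halogen dim, even during setup, and shutter between frames.

Pilot 25, 50 and 100 µM in small domes against matched DMSO. After six hours, wash three times with warm medium and follow recovery overnight, using gridded dishes to relocate organoids. Save the spinning disk for GFP endpoints.

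To trust a negative, show that inhibition holds inside the domes. The safe light dose for organoids is unknown, so look for failed cytokinesis during the first and last hours in both identically imaged and dark sister domes. If only imaged cells divide, cut the exposure. Phospho-myosin staining won't tell you, since the drug acts on the motor.

Confirm with 20 to 30 µM Y-27632, where reduced phospho-myosin is a valid check, and omit it from routine medium for two days beforehand.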